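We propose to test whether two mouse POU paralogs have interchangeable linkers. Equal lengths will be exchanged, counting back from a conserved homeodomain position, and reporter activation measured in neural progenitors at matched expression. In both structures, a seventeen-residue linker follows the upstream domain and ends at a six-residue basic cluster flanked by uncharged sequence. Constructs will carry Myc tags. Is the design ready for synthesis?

The replacement directly borders a DNA-binding element, so I considered whether it would modify both. If it did, their combined defect would be reported as the linker's alone.

Counting back causes that trouble when the donor's basic cluster is longer than the recipient's. Its first residue then falls within the supposed linker and travels with it. With Oct6 as donor and Oct4 as recipient, the additional arginine apparently makes a weakened reprogramming factor look dead.

Here, however, both clusters contain six residues, and the uncharged flanks leave no doubt about their edges. The count reaches the start of each at the same step. The chimera will therefore retain the recipient's cluster in sequence, length and charge. I recommend synthesising the equal-length swap as written and proceeding to the reporter assay.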